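A hasty reader of the Gene Ontology, a catalogue of gene functions, might assume that everything beneath an animal-only heading is irrelevant to plants. Yet some of those entries describe real root development, and deleting the whole branch erases them.

Similarly, a physiologist might accept proton currents only when they are large and reverse at the predicted voltage. Tiny tumour immune cells have small currents that electrical leak distorts, so many sound recordings would probably fail. In both cases, criteria suited to familiar members exclude unfamiliar ones.

Exercise.

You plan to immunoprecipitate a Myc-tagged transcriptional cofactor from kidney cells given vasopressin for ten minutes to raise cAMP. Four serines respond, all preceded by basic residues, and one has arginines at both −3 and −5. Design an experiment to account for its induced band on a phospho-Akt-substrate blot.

Solution. The advertised motif corresponds to the catalogue heading or the predicted voltage, and the three imperfect sites to the excluded members. Choosing by motif would underestimate the number of contributors and overestimate the effect of one mutation.

These antibodies can also detect PKA-type sites lacking the −5 arginine, so predict that each single mutant will retain a band, possibly weakened. Test wild type, all four singles and combinations up to the quadruple, with and without vasopressin. Divide phospho-signal by recovered cofactor, and express each stimulated-minus-basal difference as a fraction of the wild-type difference. A combination that removes induction implicates that set, and restoring its members individually shows which are detected.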